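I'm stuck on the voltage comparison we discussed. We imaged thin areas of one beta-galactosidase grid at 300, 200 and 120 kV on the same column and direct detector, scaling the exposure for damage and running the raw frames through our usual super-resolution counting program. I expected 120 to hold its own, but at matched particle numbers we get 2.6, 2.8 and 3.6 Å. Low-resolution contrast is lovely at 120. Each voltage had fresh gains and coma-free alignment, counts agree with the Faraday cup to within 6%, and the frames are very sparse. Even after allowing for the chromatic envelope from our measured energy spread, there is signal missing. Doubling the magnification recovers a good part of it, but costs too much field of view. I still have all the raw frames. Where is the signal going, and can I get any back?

Most likely your program is counting the electrons but misplacing them. At 120 kV more form large clusters, whose faint tails, probably backscatter, drag the centroid from the entry point. That lowers high-frequency DQE while preserving counts, and explains why magnification helps.

Recounting could recover some of it. Keep centroids for small events, but for those covering N ≥ 5 pixels, add 1/N to each pixel, which suppresses their high-frequency noise. If you need single points, use large events' brightest pixels and weight each size class by its frequency-dependent signal and noise. Sensors differ, so compare cluster sizes across voltages, retune the thresholds and test the cutoff. For more, train a small network to predict entry points from simulated 120 kV events matched to your sensor.

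Validate by half-map FSC with identical particles and alignments, since knife-edge DQE can be unstable. Then reprocess from motion correction, as better images also align better. MTF sharpening alone also boosts noise, so if recounting disappoints, use intermediate magnification or 200 kV.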